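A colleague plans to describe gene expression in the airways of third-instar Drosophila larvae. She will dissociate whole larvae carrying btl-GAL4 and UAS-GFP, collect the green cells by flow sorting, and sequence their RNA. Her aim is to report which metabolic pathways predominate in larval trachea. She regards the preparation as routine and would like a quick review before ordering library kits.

My main request is for evidence of purity before sequencing. In pooled stage 11–16 embryos, sorting on the direct reporter btl-enh-RFP-moe roughly doubles trachealess and leaves abundant RNA from outside trachea and midline. Even a midline control cannot make that profile tracheal. Whether larval btl-GAL4 sorts behave likewise is not established, but gut or muscle RNA would distort her pathway ranking.

She should do a small sort in replicate, gated against cells from GFP-free larvae, and run qPCR on sorted and unsorted material. The embryonic panel covers trachea, midline, amnioserosa, lateral ectoderm, endoderm and mesoderm. For larvae, she should adapt it to trachea, nervous system, epidermis, gut, muscle and fat body, choosing specific markers easily detected in the input. She needs strong tracheal enrichment with the rest nearly gone, and a control for any remaining midline signal.

Failing that, she should try a more trachea-restricted label with a narrower gate and clump exclusion. The benefit is unmeasured, so the qPCR must be repeated. I recommend ordering the kits once a preparation passes.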